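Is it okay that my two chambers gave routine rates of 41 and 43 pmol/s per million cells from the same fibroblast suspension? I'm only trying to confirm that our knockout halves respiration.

Yes, that's fine. Rates of 41 and 43 differ by about 5%, which is ordinary agreement between chambers and tiny beside the drop to about 21 that you'd expect if these are your controls. Average them to 42, count that as one biological replicate, and carry on.

For the comparison itself, I'd do the following:

1. Run control and knockout side by side, swapping chambers between runs so that any small chamber bias cancels.
2. Use three or four independent cultures of each on different days, matched for passage, confluence and time since feeding. That is usually enough for a twofold effect.
3. Count each suspension twice, check viability, and mix just before loading, because counting error is likely to exceed your chamber difference.
4. Finish with 0.5 µM rotenone and 2.5 µM antimycin A, and subtract the residual rate so that you compare mitochondrial respiration.

Save a pellet from each suspension for a protein assay, too. If the knockout cells are smaller, it will tell you how much of the lower rate per cell simply reflects size.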